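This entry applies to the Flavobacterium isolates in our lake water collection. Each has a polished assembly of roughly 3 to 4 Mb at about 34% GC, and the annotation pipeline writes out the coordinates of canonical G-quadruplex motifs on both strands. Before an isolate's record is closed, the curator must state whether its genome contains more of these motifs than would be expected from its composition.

Most people first shuffle whole contigs. That erases G-rich patches, which generate motifs by chance, so an ordinary genome can look strongly enriched.

1. Run 1,000 dinucleotide-preserving shuffles per contig, for comparison only.
2. Run another 1,000 within non-overlapping 1-kb windows, rejoined in order. **Record your verdict from this set**, because it retains the patches.
3. Repeat at 200 bp, because the best width is unsettled. Narrow windows may swallow real signal.
4. Count both strands identically throughout, so totals are comparable. If k of N shuffles reach the observed count, p = (k + 1)/(N + 1). Log raw counts and log2((observed + 0.5)/(null mean + 0.5)), which tolerates tiny means.
5. Excluding motifs, profile runs of three or more guanines in 200-bp bins out to 1 kb. Density above the genome average exposes patches.
6. Retest with recurring motif sequences counted once, because repeats can inflate totals.

Enter the result as a statement about predicted motifs. It settles nothing about function, selection or folding.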